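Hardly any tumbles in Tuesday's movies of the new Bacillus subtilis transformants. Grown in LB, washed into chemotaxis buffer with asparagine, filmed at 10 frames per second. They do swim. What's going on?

My best bet is the assay: asparagine suppresses tumbles, and your frame rate can hide those that remain. I'd check both before blaming the transformants.

1. The cells may still have been responding to asparagine. It is a strong attractant for B. subtilis and causes smooth swimming until they adapt, usually within a few minutes. This fits best if you filmed straight after washing. Leave it out, keep an energy source such as 5 mM lactate, and rest the cells for 15 minutes with aeration.
2. You may be missing brief tumbles. At 10 frames per second, a tumble can occupy just one or two frames, and trackers often smooth over it or end the track there. Record at 30 to 50 frames per second.
3. The transformants may really be smooth swimmers. The construct, its insertion site or a second mutation could alter signalling. In B. subtilis, phosphorylated CheY promotes runs, the opposite of E. coli, so suspect excess pathway activity or an altered motor switch.

First, reopen Tuesday's movies. Sharp corners in the paths indicate missed tumbles, while more tumbling in later movies of the same sample suggests adaptation.

Next, film the parent and two or three independent transformants, each with and without asparagine, at the faster rate. Harvest them at the same density, around an OD600 of 1, and pipette gently to spare the flagella. Use a chamber about 100 µm deep and focus midway, because cells near glass swim in long arcs and tumble less. Film promptly after loading, before oxygen runs low.

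If both parent and transformants tumble in plain buffer, carry on with that protocol. If only the transformants stay smooth, verify the insertion, compare an empty-vector control and move the construct into a fresh parent. Should the tracks remain ambiguous, tether cells with anti-flagellin antibody and count motor switches directly.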